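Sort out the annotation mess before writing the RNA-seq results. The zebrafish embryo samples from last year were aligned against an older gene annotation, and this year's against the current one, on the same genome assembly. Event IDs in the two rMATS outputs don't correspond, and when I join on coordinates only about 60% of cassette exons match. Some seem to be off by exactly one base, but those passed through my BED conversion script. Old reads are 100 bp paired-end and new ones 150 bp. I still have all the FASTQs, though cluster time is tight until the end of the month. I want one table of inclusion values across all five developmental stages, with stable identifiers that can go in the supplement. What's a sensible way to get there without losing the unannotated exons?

I'll run all five stages through rMATS together against one annotation, rather than joining the two outputs. The assembly is the same, so the existing BAMs will do for a provisional table while cluster time is tight.

To keep unannotated exons, I'll run StringTie on the BAMs, merge with the current GTF, and check that well-supported exons from the old annotation survive. Then I'll run rMATS prep per batch and one post step, with --variable-read-length and --statoff. Adding --novelSS will pick up further splice sites, at the cost of time and noise.

The one-base differences are probably my conversion script. rMATS starts are already zero-based, like BED, so subtracting one would shift them. Checking one exon on each strand will settle it, and the remaining mismatches probably reflect different flanking exons and detection depth.

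For the final table, I'll trim the new reads to 100 bp and realign everything next month with identical STAR two-pass settings and a shared junction list, since both annotation and read length affect junction detection. If stage tracks year, batch remains confounded, so I'll check any stage present in both.

Identifiers will combine assembly, chromosome, strand, exon boundaries and the two flanking splice sites, with the coordinate convention stated and gene names kept separately. I'll report junction-count inclusion with read counts, marking values below 20 reads as missing.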